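Criteria modelled on ordinary positives turn unusual positives into apparent absences. On immunoblots, the junction protein claudin-23 can run at several times its predicted size in colon cells, probably because it stays assembled in detergent. Anyone inspecting only the predicted position will report that the cells lack it.

Likewise, an HIV antibody may inhibit many strains but level off below the customary 50% mark. Those strains are all scored as resistant, and the antibody seems narrower than it is. The mechanisms differ, but each negative is created by the scoring.

**Worked case**

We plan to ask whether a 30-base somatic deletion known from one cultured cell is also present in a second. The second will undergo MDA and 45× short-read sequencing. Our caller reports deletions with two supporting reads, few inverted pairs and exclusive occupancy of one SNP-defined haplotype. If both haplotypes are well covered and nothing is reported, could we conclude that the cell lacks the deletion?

Exclusive occupancy is a fixed expectation, like band position or half-inhibition. A carrier cell with one contrary read gives the same empty report as a noncarrier, so we could wrongly declare the deletion private to the first cell.

Absence would not be established. Reads from real deletions are sometimes mismapped or mis-clipped into looking like reference, and perfect linkage misses about 30% of true events. Inspect the reads and call again, accepting one reference-looking read on the deletion haplotype but no deletion read on its partner. To guard against chimeras, fit this cell's genome-wide candidate rate as a constant plus errors that decay with support, and require the lowest support that leaves estimated errors below 10%.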